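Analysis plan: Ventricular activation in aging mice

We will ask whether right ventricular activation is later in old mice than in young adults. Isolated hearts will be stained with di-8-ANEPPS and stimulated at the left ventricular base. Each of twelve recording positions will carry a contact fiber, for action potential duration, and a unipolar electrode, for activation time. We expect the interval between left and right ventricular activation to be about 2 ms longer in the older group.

A difference this small would need extra scrutiny if it came from fluorescence. With this dye and left ventricular pacing, optical upstrokes over the mouse right ventricle often have a slow second phase, and timing those at half amplitude makes them about 2 ms late on average. Our activation times come from electrodes, so the shape of the optical signal cannot affect them. The standard electrogram analysis applies.

At each position, we will measure the time from the stimulus to the steepest downstroke of the unipolar electrogram, excluding the stimulus artifact, and average across steadily paced beats. For each heart, we will subtract the mean left ventricular time from the mean right ventricular time. Electrode positions, temperature and cycle length will be matched between groups, and the analyst will be blind to age.

We will compare these intervals with the heart as the unit of analysis, reporting the group difference and its 95% confidence interval. A reliably longer interval in old hearts will be reported as later right ventricular activation.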